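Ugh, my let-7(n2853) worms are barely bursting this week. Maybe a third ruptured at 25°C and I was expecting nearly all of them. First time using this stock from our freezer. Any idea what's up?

I'd first suspect temperature or timing, since n2853 should burst almost completely at 25°C. Animals shifted late, or scored before they finish the L4 molt, can look much milder. Put a thermometer beside the plates, grow well-fed animals at 25°C from eggs, and follow about 40 L4s through the next day. Count missing animals and carcasses too, because burst worms are easily overlooked.

If you already did all that, the stock is the likely problem. This strain readily accumulates suppressors, especially if anyone kept it warm, and the vial could also be mixed. Survivors that give thriving, fertile lines at 25°C point that way. Sequence let-7 from a few: wild-type or heterozygous reads mean a mixed stock, while homozygous n2853 suggests a suppressor.

In either case, thaw an earlier vial or order it from the CGC, maintain it at 15°C, and freeze some promptly. Meanwhile, single ten animals at 15°C, test some progeny of each at 25°C, and keep a line that bursts properly.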